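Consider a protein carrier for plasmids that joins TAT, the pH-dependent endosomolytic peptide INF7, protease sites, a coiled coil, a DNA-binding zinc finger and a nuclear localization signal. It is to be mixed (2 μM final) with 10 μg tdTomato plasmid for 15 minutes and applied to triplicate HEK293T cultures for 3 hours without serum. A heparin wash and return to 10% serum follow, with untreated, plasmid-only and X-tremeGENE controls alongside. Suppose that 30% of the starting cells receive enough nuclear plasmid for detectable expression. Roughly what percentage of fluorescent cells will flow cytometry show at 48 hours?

For the final percentage to mislead you while the controls looked fine, the likeliest culprit would be carrier toxicity, since none of those controls contains the protein. Cells taking up the most could die or stall, then be washed away or outgrown.

That injury would have to be both large and selective. Killing recipients and other cells equally leaves 30% unchanged. Losing a fifth of the recipients alone gives 24 out of 94, or about 26%, and you would need to lose half to reach 18%. Such damage seems unlikely here, because INF7 has little lytic activity at neutral pH, TAT fusions are generally tolerated at 2 μM, and exposure ends after three hours with a heparin wash. Cell counts against the untreated wells would reveal a substantial loss.

Growth is the other consideration, with roughly two doublings in 48 hours. However, recipients divide too, passing plasmid and stable tdTomato to their daughters. Division therefore mainly reduces brightness per cell, and only marginal expressers should slip below the gate. There is also ample time for the fluorophore to mature.

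You should expect roughly 30% fluorescent cells among live singlets, perhaps a few points lower if recipients grow slightly more slowly.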